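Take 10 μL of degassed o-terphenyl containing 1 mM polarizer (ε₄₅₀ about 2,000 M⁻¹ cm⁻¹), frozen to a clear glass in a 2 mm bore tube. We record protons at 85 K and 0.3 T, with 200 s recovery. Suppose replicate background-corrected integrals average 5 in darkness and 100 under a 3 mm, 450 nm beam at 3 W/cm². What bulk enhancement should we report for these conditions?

We should report a bulk enhancement of 20, the illuminated integral of 100 divided by the dark integral of 5. Both come from the same sample with the same recovery time, and the background has been removed, so they can be compared directly. The enhancement is positive because the signal keeps its sign.

We might wonder whether the first layers of glass absorb so much light that the interior is left dark. That would require an absorbance well above 1. Here the absorbance across the 2 mm bore is 2,000 × 0.001 × 0.2, or 0.4, so about 40% of the light reaches the far wall. If we illuminate along the tube instead, the 10 μL column is about 3.2 mm long, giving an absorbance of roughly 0.64 and a transmission of about 23%. The glass is clear and the beam is about as large as the sample, so light reaches essentially all of it in either geometry.

Molecules at the front are excited somewhat more often than those at the back, but this modest gradient needs no correction. A bulk enhancement is by definition the average over the whole sample under the illumination actually used, which is what our integrals measure.

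We therefore quote a 20-fold bulk ¹H enhancement at 0.3 T and 85 K, with 200 s recovery and 450 nm light at 3 W/cm².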